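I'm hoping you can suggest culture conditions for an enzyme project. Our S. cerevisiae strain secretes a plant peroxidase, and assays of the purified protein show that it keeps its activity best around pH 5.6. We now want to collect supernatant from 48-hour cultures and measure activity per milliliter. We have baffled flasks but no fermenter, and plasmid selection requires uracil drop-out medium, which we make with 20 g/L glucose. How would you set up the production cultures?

Your usual medium will sink well below pH 4 as the cells consume ammonium. Moving wholly to urea would send pH upward instead and could cost you a long lag and slower growth. Here is what I would do.

1. Supply nitrogen as ammonium sulfate and urea at 2.5 g/L apiece, so that their effects mostly cancel. Add your glucose, drop-out mix and 1.7 g/L nitrogen base containing neither amino acids nor ammonium sulfate.
2. Include 11.6 mM Na₂HPO₄ and 4.2 mM citric acid. Correct to pH 5.6 with either, then filter rather than autoclave to protect the urea.
3. Grow a pilot next to your current medium, following density and checking pH at 0, 24 and 48 hours. Expect it to slip a few tenths.
4. If that is too much, use five times the buffer. Yeast tolerate this at 5.6, but don't carry it over to pH 7, where even about 35 mM delays growth substantially.

Secreted yields in this medium are untested, and citrate binds metals that your peroxidase may need. Check the purified enzyme's stability in it before scaling up.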